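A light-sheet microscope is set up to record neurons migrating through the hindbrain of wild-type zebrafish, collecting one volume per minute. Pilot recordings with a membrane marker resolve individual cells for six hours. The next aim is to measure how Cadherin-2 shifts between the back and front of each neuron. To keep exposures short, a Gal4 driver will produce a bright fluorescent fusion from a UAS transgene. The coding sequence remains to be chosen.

Gal4 amplification will pile the fusion on top of a normal supply of Cadherin-2. The design follows from that excess.

Each voxel records fusion protein, which is informative only if it accompanies native cadherin without changing the cell's behavior.

Extra ectodomains add binding between cells, so delete repeats EC2–EC4. Extra tails probably compete for a limited catenin pool, and removing adhesion leaves that competition intact. Indeed, a non-adhesive cadherin with a tail has the architecture of a dominant negative, which can immobilize healthy-looking neurons. The tail must therefore go too.

Localization must then come from sideways pairing with native molecules. This leaves, in order, the signal peptide, prodomain, EC1, EC5, transmembrane segment, its next few charged residues and a fluorescent protein replacing the tail.

If pairing holds, front-third fluorescence divided by whole-cell fluorescence approximates cadherin's forward share. Experimental backing is narrow, so test both premises. The brightest neurons should travel like unlabeled ones, and the fusion should colocalize and co-immunoprecipitate with differently tagged full-length Cadherin-2.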